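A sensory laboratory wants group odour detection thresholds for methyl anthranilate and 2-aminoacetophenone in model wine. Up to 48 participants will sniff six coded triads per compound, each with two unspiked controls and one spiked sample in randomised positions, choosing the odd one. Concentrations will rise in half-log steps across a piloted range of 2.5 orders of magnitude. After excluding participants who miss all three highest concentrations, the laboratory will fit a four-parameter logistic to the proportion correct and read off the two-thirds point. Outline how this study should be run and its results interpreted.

Let's begin with what a correct answer responds to: any difference in the headspace of one glass. Could something besides the odorant supply it? Extra ethanol from the stock, or a different temperature or fill, could do so. We therefore make all samples from one batch of model wine, add equal solvent to the controls, and equilibrate them in identical covered glasses. The wine's ethanol will mask some odour, but that belongs in a model-wine threshold.

If nothing were detectable, we would see a flat line at one-third correct. Two-thirds lies halfway from guessing to perfection, so it represents 50% detection after correcting for chance. Would averaging individual thresholds give another answer? Somewhat, but both approaches locate the middle of the panel, and with a reasonably symmetric spread on the log scale they should roughly agree, probably within one concentration step. With only one trial per person per level, individual estimates are noisy, so pooling is sensible.

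Now we consider the exclusion. Someone who smells nothing misses the top three with probability two-thirds cubed, about 30%, so most such people stay in. A few will only lower the plateau slightly, and it would take a large insensitive subgroup to move the threshold substantially. We can check by examining the plateau and refitting with everyone included.

So we run the study as planned, presenting six ascending levels with forced choices and rests, and counterbalancing compound order. We fit proportion correct against log concentration, holding the lower asymptote at one-third, and solve for an actual proportion of two-thirds, which need not be the fitted midpoint. We report each threshold with an interval from resampling participants and the number excluded. It estimates the concentration detected by about half the retained panel in this model wine, and does not establish recognition, rejection or a threshold in real wine.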